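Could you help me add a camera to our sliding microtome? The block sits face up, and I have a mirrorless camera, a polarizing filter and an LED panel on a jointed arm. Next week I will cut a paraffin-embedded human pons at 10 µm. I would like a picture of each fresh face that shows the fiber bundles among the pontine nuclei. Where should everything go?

An overhead camera would see bundles beneath the wax. Put camera and panel opposite each other, about 57° from vertical (Brewster's angle), with the filter passing s-polarized light. You will get the surface alone, but mostly knife scratches.

Now swing just the panel a few degrees out of alignment, keeping the filter on, to recover tissue contrast. Try several positions on one face, since there is no established setting. Retreat if submerged bundles appear, even though some scratches remain. Clamp the arm, then identify bundles and nuclei by anatomy, because their brightness may have swapped.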